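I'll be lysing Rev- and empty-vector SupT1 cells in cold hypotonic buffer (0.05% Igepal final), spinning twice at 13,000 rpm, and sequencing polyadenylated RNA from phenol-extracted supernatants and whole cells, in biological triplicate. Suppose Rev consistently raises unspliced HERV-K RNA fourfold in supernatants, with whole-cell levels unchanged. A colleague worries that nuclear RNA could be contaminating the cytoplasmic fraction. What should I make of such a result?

I first want to work out what contamination would do to this comparison. Unspliced RNA tends to be concentrated in the nucleus, so a little leakage could contribute noticeably to the supernatant signal. However, cold hypotonic lysis with 0.05% Igepal is gentle, and two spins at 13,000 rpm should remove intact nuclei very effectively. Some soluble nuclear RNA may still escape, but both lines get the same treatment and contain the same total amount of this transcript. A shared leak adds background to both and pulls the ratio towards one, so it would make fourfold an underestimate.

To create the result, Rev would have to make nuclei substantially leakier in all three replicates, by at least fourfold if leakage supplied the whole signal. I can imagine that if the Rev cells were dying, but nothing described suggests it. It would also release many unrelated nuclear transcripts, so I can check it in the planned sequencing by looking at MALAT1, NEAT1 and retained introns in ordinary genes. I expect their supernatant levels to be similar between the lines.

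I also wonder whether Rev could simply increase HERV-K transcription or overall RNA stability. Either should raise the whole-cell level, which is unchanged. Redistribution fits well: as a rough illustration, moving from 5% to 20% cytoplasmic gives a fourfold increase without altering the total. There is a plausible mechanism too, since Rev can act on the HERV-K response element normally used by Rec to export intron-containing RNA.

I would therefore read this as good evidence that Rev increases the cytoplasmic share of unspliced HERV-K RNA, most likely by promoting its nuclear export. Nuclear contamination is an unlikely explanation, and showing the nuclear transcripts alongside HERV-K should answer your colleague. Establishing that Rev acts by binding this RNA directly would take a separate experiment, such as mutating the response element.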